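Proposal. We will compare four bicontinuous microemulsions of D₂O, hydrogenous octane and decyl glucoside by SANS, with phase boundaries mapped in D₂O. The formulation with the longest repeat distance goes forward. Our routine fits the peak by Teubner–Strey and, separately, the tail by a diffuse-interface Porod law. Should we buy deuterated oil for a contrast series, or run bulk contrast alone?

Review. Heavy water can shift phase boundaries, but yours will be mapped in it.

I paused longer over the tail fit, which dictates the shape of something unmeasured. When such a shape is wrong, the adjustable numbers compensate. Geneticists who allow one population expansion where there were two can get a misleading date from an acceptable fit. Here, sugar headgroups probably add a layer to the assumed single step, lowering the fitted roughness and inflating the specific interface.

To mislead you, however, that error must reach the number on which you decide. Your choice rests on repeat distance, which comes from the peak and uses neither tail parameter. Both could be biased without changing the winner.

Run bulk contrast alone and save the cost of the oil. Fit each peak as usual, and take forward the formulation with the longest period.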